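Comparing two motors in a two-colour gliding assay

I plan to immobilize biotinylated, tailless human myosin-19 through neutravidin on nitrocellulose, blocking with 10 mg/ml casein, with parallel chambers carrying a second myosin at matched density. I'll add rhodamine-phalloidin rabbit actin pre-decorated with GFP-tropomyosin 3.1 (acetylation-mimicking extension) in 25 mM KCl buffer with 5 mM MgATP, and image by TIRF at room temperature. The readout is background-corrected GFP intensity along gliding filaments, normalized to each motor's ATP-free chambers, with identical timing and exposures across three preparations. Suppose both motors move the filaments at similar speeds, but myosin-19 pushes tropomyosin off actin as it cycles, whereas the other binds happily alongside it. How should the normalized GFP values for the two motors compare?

Let's imagine we get the wrong answer with respectable controls, and work backwards. Perhaps tropomyosin leaves any moving filament, which ATP-free chambers cannot reveal. Tropomyosin 3.1 does exchange, and dilution favours its loss. But our second motor moves the same filaments at similar speed in the same buffer, so generic loss would lower both ratios and could not masquerade as something specific to myosin-19. It would have to strip nearly everything to erase the contrast. With the acetylation mimic and low salt supporting binding, that seems unlikely, and we would see it directly as dark filaments on the second motor. Matched exposures similarly take care of bleaching.

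The less visible step is the denominator. If myosin-19 heads displaced tropomyosin in rigor, its reference would already be dim, and dividing by it could hide the effect. But stationary heads contact only scattered sites, whereas gliding carries the whole filament past cycling motors. Rigor loss would have to approach gliding loss to cancel our result, which is unlikely for displacement driven by cycling. We can check by comparing raw GFP per unit filament length between the two ATP-free conditions.

So we expect a clearly lower normalized GFP value for myosin-19, well below one, while the second motor stays near one or slightly below it. Rhodamine should show the actin persisting as GFP disappears, so we should trace filaments in that channel. The size of the gap will depend on motor density, gliding time and rebinding of any free tropomyosin.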